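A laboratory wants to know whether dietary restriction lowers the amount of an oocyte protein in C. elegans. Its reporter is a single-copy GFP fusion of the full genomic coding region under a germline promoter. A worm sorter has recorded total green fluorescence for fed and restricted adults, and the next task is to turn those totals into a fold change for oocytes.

Most people would subtract untagged background and divide the totals. But transcription responds to the whole construct, and native introns may add intestinal expression, possibly through GATA-factor sites, although that mechanism is unproven. Thus total = oocyte GFP + gut GFP + autofluorescence. Subtraction leaves both GFP terms, so a change in the gut could masquerade as a change in oocytes.

For each diet, image whole tagged and age-matched untagged worms identically, and subtract the untagged gut mean from tagged gut intensity. If the remainder exceeds control variation, calculate the fold change from oocyte regions in images instead.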